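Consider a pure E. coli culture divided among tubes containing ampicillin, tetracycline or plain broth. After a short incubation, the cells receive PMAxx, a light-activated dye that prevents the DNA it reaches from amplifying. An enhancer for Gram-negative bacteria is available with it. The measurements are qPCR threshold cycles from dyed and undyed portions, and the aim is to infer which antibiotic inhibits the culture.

The usual approach adds enhancer throughout and equates lost signal with susceptibility, but this confuses permeability with death.

Suppose a fraction f of the templates remains amplifiable after staining. With ideal doubling, ΔCt = Ct with dye − Ct without dye = −log2(f). That fraction depends jointly on strain, drug and staining conditions. Classification works only if exposure leaves f high for resistant cells and makes it low for susceptible cells.

Ampicillin plus enhancer can violate the first requirement, pushing resistant cells to the heat-killed level. Tetracycline without enhancer can violate the second, presumably because halted translation leaves membranes sealed. Drug-free live and heat-killed controls measure f for neither case, so they cannot test either requirement.

It follows that known resistant and susceptible strains must be measured with and without each drug, undyed, dyed, and dyed with enhancer. Select the condition giving exposed resistant cells a live-like ΔCt and susceptible cells a clearly larger one, then retain both as routine controls. Expect enhancer to suit tetracycline but not ampicillin. That expectation rests on sparse evidence and needs local comparison with broth microdilution.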